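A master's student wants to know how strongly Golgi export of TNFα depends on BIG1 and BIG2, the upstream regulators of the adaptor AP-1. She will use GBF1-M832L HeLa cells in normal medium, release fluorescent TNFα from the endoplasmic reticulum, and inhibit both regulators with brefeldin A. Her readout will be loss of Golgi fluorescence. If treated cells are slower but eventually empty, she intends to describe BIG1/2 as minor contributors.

**1. What would "minor contributors" get wrong?**

It would understate a dependence that intact cells partly conceal. In GBF1-M832L HeLa cells, brefeldin A delays TNFα when microtubules are present and holds it in the Golgi when they are absent. For GPI-anchored cargo in the same cells, a roughly doubled exit time becomes a block lasting at least two hours. Her design captures only the milder effect.

**2. How should she set up the experiment?**

She needs solvent and brefeldin A samples, each with and without 10 µM nocodazole. This drug removes microtubules and must be present from four hours before release until the end. She should keep the GBF1-M832L line, because brefeldin A otherwise collapses the Golgi.

She releases TNFα with 100 µg/mL cycloheximide in every dish and adds 10 µM brefeldin A at release or five minutes later. In a parallel nocodazole dish, she washes out only the brefeldin A at 60 minutes. That restores GPI-anchored cargo export to nearly control speed in these cells, and will show her whether TNFα retention is reversible.

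She images for two hours and outlines every stack with a Golgi marker such as GalT. She then compares half-times of decline from peak, substituting the fraction retained where nothing leaves. Arrival is timed separately, since slow filling can look like slow emptying. She also checks intact cells for excess tubules.

**3. How should she interpret it?**

Nocodazole alone should cause only modest slowing. If it stops export, that arm is uninformative. Otherwise, a stronger brefeldin A effect shows a role in microtubule-independent export, though it gives no percentage of normal traffic.

An unchanged defect with normal carriers would let her use the intact-cell result. Given a larger defect or excess tubules, she should report both conditions and examine sorting. A qualitative way is to co-release GPI-anchored cargo with the cation-dependent mannose 6-phosphate receptor and compare shared tubules in intact treated and control cells.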